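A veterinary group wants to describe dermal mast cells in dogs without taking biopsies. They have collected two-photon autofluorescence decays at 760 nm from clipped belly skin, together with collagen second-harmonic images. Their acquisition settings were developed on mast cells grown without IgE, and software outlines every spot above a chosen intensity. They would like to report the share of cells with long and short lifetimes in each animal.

Begin with how a cell enters the count. At fixed power, it delivers N = rt photons, where r is its detected rate and t is the exposure. It is counted only if N suffices for detection and fitting.

Suppose the skin holds L long-lifetime and S short-lifetime cells, found with probabilities pL and pS. The observed long-lifetime share is pL × L / (pL × L + pS × S). This equals the true share only when the probabilities match, so the dimmer group must determine the settings.

Cultures cannot tell you which group that is. Long-lifetime cells are brighter in unsensitized culture, yet 2.5 to 3 times dimmer in living human dermis. The cause is unknown, and that ratio may not hold in dogs. The procedure follows from this.

1. Search near superficial capillaries for granular cells about 10 µm across, including faint ones in collagen gaps. Treat the human depth of 80–120 µm only as a starting point.
2. Fit two exponentials and combine their amplitudes and lifetimes as τm = (a1τ1 + a2τ2)/(a1 + a2). Try groups above 1,000 ps and below 800 ps, then adjust to the canine distribution. Check morphology, since elastin lies near 1,600 ps and dendritic cells and some macrophages overlap with mast cells.
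3. Measure both groups in living dog skin at matched depths and one safe power. Signal follows power squared, so keep that power throughout.
4. For the dimmer group, r = binned pilot photons / pilot time. Substitution gives t = pilot time × required photons / pilot photons. Place the detection threshold below that group's faint members and above background.
5. Rescan several fields with more exposure and a lower threshold. If the long-lifetime share rises, pL was too low.

Report the results as lifetime groups, because the decays do not prove activation.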